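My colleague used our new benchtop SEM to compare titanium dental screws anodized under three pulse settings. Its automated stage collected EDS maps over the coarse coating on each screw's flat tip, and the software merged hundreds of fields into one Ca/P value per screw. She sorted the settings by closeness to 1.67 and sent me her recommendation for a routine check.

Every pixel in these maps comes from a beam entering a jagged surface and exciting whatever layers lie within reach. Merging fields reduces noise but preserves any bias from that geometry. Like single spectra, top-down maps may sit up to about 0.5 higher in Ca/P than sections, with a different shift for each coating. Her preferred setting could therefore lose.

She should record diffraction patterns, then cut screws from every setting at right angles to the coated tip, set them in conductive resin and polish them. Once images show an undamaged edge, she needs at least three separate line scans per setting, running outward from the metal at 12 kV. Only the final 2 µm before calcium and phosphorus drop into resin should count, with voids omitted and the window narrowed to avoid inner titania. The ratio for a scan is average Ca divided by average P, both in atomic percent.

The revised recommendation should show means and spreads beside the map values. Sectioning is not proven accurate in absolute terms, so the diffraction patterns should support whichever setting she picks.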